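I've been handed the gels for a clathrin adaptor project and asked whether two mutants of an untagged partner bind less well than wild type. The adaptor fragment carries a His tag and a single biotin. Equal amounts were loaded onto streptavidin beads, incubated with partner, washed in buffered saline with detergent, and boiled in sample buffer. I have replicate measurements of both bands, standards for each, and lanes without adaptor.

Can I divide by the adaptor band? That goes wrong when imidazole washes pull His-tagged bait off metal beads and bound partner helps it stay, giving wild type a bigger denominator. Here the adaptor is held by biotin on streptavidin, which withstands these washes with or without partner. Its His tag plays no part in capture, so differences in that band should reflect handling.

I'll normalize as usual. I'll convert bands to pmol, subtract the no-adaptor background from the partner, divide by recovered adaptor, and compare each mutant with wild type at the same dose.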